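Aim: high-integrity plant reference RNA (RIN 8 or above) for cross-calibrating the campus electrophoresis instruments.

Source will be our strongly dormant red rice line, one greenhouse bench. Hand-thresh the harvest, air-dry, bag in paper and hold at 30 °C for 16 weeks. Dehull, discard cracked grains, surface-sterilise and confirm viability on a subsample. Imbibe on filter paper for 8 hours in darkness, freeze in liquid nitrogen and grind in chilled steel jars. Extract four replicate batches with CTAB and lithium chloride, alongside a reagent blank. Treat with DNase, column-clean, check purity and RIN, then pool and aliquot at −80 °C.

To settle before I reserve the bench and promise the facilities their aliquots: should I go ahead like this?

A high RIN mainly tells us that the large ribosomal RNAs are intact, so we need to consider where those molecules come from in a rice grain. Extraction itself looks manageable. Starch can gel and trap RNA, but CTAB, lithium chloride and column cleanup are sensible choices for polysaccharides and the red pericarp's tannins. Chloroplast ribosomal peaks, which confuse RIN scoring in leaves, should be minor here. Dormancy is also a small concern, since sixteen warm, dry weeks should release much of it.

The tissue is more troubling. We normally expect careful extraction to give intact RNA because we start with living cells that maintain and replace their ribosomes. Most of a mature grain is starchy endosperm, which died during development, leaving the embryo and aleurone alive. We then hold that grain at 30 °C in paper, exposed to oxygen and ambient humidity, while its RNA can fragment without being replaced.

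Would eight hours of imbibition put that right? The embryo will restart metabolism, but probably won't have renewed much of its ribosomal pool, and the dead endosperm cannot renew anything. Grinding whole grains mixes their RNA together. The embryo is rich in RNA, so we might still reach 8, but we can't count on it. Viability won't settle this, because a grain can germinate while carrying fragmented RNA. Columns won't remove the longer fragments, and our first RIN reading comes only after months of growth and storage.

I would change the tissue we extract: germinate the after-ripened grains for several days and harvest young roots, cut free of the grain. These give us newly made RNA with little starch or plastid signal. As a precaution, we should run that extraction on roots from existing seed before reserving the bench or promising aliquots. I'm moderately sure whole grains risk missing the target, and quite confident that roots are safer.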